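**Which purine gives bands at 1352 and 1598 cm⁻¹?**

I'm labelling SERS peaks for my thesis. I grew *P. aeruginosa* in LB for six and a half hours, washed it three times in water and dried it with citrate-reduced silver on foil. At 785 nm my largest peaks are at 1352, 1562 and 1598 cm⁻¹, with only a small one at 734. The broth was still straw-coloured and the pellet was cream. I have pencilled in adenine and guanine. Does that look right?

**Best answer:** Check pyocyanin before keeping those labels, as all three large peaks sit near its commonly quoted bands. Your washes removed the broth, but drying seems to let out what was inside the cells. Pyocyanin can take over the spectrum around late exponential phase, even though it may barely register at three hours or in cells from a blue-green overnight flask. Colour cannot rule it out.

Record pyocyanin and nucleobase standards on your own colloid and compare the whole pattern. Your 734 peak may well be adenine-related.

Then start cultures at optical density 0.15 and take cells at 3, 6 and 24 hours, in triplicate on three days. Bring each to 0.3 and confirm by plating, because cell loading changes the pattern. Keep drying times equal and average over the ring.

Test plain colloid, LB, the filtered last wash and supernatant from cells mixed with colloid without drying. If only dried cells give the peaks, release is likely. Word that cautiously, because the intracellular origin is inferred and isolates differ.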